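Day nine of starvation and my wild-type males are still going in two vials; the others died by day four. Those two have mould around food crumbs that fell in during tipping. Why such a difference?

Those two vials almost certainly weren't starvation vials. A few crumbs supply a lot of sugar relative to what a male fly needs, and flies can also feed on the yeasts and other microbes growing there. The mould is mainly a sign that nutrients were available. Death by day four is ordinary for wild-type males on water alone, so the other vials are your real result.

The only other explanation worth a look is water. If the other vials dried out while these two stayed damp, desiccation could have widened the gap, so check for shrunken agar or dry paper. Even so, water alone would rarely keep ordinary males going for nine days at 25°C. If you want confirmation, move the survivors to clean starvation vials, where they should die within a few days.

Exclude both vials entirely, including any flies that died early in them, and record food contamination as the reason. Check the remaining vials for crumbs and apply the same rule regardless of survival time. If you still have several clean vials with similar curves, the experiment is usable.

Next time, tip the flies into an empty vial first, then into fresh 1% agar, so that any loose food can be spotted and left behind. Holding them on fresh, firm food for the preceding day or two also helps, because old medium churned by larvae falls out easily. Inspect each vial after loading and replace any with visible food straight away.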